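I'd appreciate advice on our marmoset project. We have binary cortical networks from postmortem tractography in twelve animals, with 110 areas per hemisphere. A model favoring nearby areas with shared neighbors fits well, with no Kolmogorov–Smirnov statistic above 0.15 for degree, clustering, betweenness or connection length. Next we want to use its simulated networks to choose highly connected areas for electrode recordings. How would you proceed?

Before choosing sites, establish whether the simulated hubs are in the right areas. Your statistic compares distributions, which carry no anatomical labels. In human cortex it is driven mostly by short edges, through clustering. Relocating long edges harms the score less while shifting hubs more, so it could overlook the very error that would misplace your electrodes.

1. Divide connections into three length bands suited to marmosets, since the human boundaries of 30 and 90 mm will not transfer. For each band, calculate the share of real edges reproduced and the share of simulated edges that are false. Look hardest at the longest band.

2. Correlate simulated and measured degree ranks across areas.

3. Obtain that correlation and your fit statistic for pairs of animals at equal density. The model should fall within both ranges.

4. Test whether the human pattern applies, as it is unconfirmed in marmosets. Swap each edge once for an absent one of comparable length, working shortest-first, longest-first and randomly. Track both measures, averaging about 30 runs.

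If long connections and degree ranks agree poorly, choose sites from the measured networks.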